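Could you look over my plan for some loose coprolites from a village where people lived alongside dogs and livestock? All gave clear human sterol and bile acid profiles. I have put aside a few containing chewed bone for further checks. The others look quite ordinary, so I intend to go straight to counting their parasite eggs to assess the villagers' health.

Check host DNA in the ordinary specimens as well as the bony ones. Even clean human lipids can accompany mostly dog DNA, so you risk giving villagers their dogs' worms. How often is unknown.

Shotgun sequence interior material, count deduplicated dog (D) and human (H) reads, and calculate D/(D+H). Lacking a validated cutoff, judge this against blanks, sediment and securely identified coprolites. Require short fragments with terminal C-to-T damage.

Count a specimen as human when both methods agree. Exclude dog-dominated ones as possibly canine, and mark those without usable DNA as unconfirmed.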